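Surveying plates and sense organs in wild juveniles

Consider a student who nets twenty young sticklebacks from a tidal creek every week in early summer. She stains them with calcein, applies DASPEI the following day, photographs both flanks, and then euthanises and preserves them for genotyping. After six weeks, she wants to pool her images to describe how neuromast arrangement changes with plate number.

Weekly staining raises concern when the same stickleback receives DASPEI repeatedly, which may cause neuromasts to be missed. Evidence for this is limited and differs among laboratories, so anyone restaining should check against stage-matched fish stained once. Here, every catch is preserved after imaging, so each photograph records a first exposure. The student can pool her data as planned, with no additional cohort. She should order the fish by plate count and tabulate each segment's plate status against whether its neuromasts are absent, confined to the midline or off it.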